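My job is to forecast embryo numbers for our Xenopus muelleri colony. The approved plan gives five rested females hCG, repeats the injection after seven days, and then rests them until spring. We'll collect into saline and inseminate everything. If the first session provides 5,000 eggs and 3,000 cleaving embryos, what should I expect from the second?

This is a quick return to a source that replenishes slowly, which tempts me to predict fewer items of the usual quality. But slow production needn't limit a harvest when stock is held at every stage, and quality is a separate question. I could underestimate our eggs while overestimating what each dish will give.

My nearest guide is Xenopus laevis, where a second induction a week later yields about as many eggs, and the planning value for cleavage is two-thirds of the first proportion. That reduction is the shakier finding, and with its cause unknown I can only suspect it in another species. I'll pencil in 5,000 eggs, about 40% cleavage and 2,000 embryos. To test both guesses, I'll count each clutch and score about 200 eggs from it over several cycles, alongside rested females given the same sperm on the same day.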